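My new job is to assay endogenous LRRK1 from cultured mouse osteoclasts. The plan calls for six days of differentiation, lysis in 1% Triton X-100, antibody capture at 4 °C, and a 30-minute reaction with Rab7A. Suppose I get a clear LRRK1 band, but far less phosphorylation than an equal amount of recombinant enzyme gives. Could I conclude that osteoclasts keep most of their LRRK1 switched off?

That would be a claim about the living cell, drawn from an enzyme I had removed from it. Purification can preserve a protein's chain while upsetting the folding or partnerships it needs for catalysis. An enzyme silenced by the cell and one silenced by handling then look alike.

My band would show that capture worked, but would say nothing about what lysis had done. Any harm there would push activity down, and I could spend months looking for an osteoclast inhibitor that doesn't exist.

I have a particular reason for doubt. Overexpressed LRRK1 from HEK293 cells is recovered well from 1% Triton but works poorly, while 0.3% CHAPS or 1% digitonin keeps it nearer recombinant activity. Perhaps Triton disrupts a multimer. The evidence is slim even there, so for endogenous mouse protein this is only a suspicion.

To settle it, I'll lyse matched cultures in 1% Triton and 0.3% CHAPS, wash both without Triton, and assay them beside recombinant enzyme, dividing the phospho-to-total Rab7A ratio by the LRRK1 signal. If Triton is responsible, CHAPS should give more activity per unit of kinase. I can't use raw phospho-Rab7A in the lysates as a shortcut, because CHAPS may extract only half as much here too. The detergent for this assay must be chosen on the activity of the beads.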